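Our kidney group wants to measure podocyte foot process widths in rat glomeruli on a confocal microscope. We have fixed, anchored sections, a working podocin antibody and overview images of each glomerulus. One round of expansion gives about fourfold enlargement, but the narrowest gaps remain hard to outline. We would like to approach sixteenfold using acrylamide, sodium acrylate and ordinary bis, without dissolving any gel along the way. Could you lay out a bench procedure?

The key addition is to deactivate each gel before polymerizing another inside it. Bis that has reacted at only one end leaves a vinyl group fixed to the network. If you simply wash and recast, new chains can incorporate that group, tying the gels together and probably making swelling smaller or less uniform.

1. Embed the sections in acrylamide/acrylate with about 0.075% bis, denature them and expand about fourfold in water.
2. Consume the vinyl groups in 0.2% ammonium persulfate plus 0.2% TEMED in pure water for 2.5 hours at 37 °C, with gentle shaking. This bath must contain no monomer.
3. Give two water washes of 30 minutes each, the first at 37 °C and the second at room temperature, so residual initiator cannot cause premature gelation.
4. Stain for podocin and return the gel to water to swell.
5. Polymerize an uncharged acrylamide gel throughout it. Without this support, expect to lose about half the width in the ionic solution that follows.
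6. Repeat steps 2 and 3, since the support introduces fresh vinyl groups. Confirm on a spare piece that your fluorophore tolerates the radicals.
7. Soak in the second swellable mixture, polymerize it and expand in water.

Measure the same capillary loops at every stage. Your overall factor is the enlargement remaining when the last gel sets, multiplied by its swelling afterward. Divide foot process widths by that number. Losses during the soak point to inadequate support. Weak swelling at the end points to linked networks, too much bis or poor sodium acrylate. Evaluate the radical treatment before lowering bis, because softer gels may become unstable.

The size of the benefit in kidney is uncertain. Carry neighboring sections through with and without treatment, register them to your overviews, and compare scale, distortion and the continuity of fine processes.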